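A little mannose derivative in the buffer can transform a binding assay. When lactobacilli are engineered to catch harmless virus particles, the blank particles, which lack the target protein, cling to the bacteria anyway, probably by their sugars. That inflated blank conceals capture, and the competing sugar brings it down.

Coating laboratories have their own overactive blank. They judge an antiviral film against bare steel, but steel kept wet for hours can deplete recoverable virus unassisted. The film gets no credit until someone includes a plastic dish. In each case, the effect is lost through the thing we subtract.

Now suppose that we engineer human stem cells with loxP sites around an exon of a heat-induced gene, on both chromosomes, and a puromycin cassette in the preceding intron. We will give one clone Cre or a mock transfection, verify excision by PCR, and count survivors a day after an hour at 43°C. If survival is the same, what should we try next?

Before turning up the heat, notice that our blank is an edited cell. A reference that has already shifted leaves less difference to find. The mock-treated clone is our steel, and the unedited parent would be our plastic. If editing crippled the gene, we would wrongly declare it unnecessary for survival.

For this clone, that is just a possibility. The precedent is the mouse Atf4 floxed allele MGI:4360510, which is null without Cre because its cassette disrupts the first splice donor. So next we sequence our junctions, and compare protein after heat shock in the parent and the Cre-free clone. Equal induction would clear the baseline. If the clone is blank and the parent isn't, no buffer additive will rescue us, and even removing the cassette may leave a damaged junction. We would need to redesign the allele and test it again.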